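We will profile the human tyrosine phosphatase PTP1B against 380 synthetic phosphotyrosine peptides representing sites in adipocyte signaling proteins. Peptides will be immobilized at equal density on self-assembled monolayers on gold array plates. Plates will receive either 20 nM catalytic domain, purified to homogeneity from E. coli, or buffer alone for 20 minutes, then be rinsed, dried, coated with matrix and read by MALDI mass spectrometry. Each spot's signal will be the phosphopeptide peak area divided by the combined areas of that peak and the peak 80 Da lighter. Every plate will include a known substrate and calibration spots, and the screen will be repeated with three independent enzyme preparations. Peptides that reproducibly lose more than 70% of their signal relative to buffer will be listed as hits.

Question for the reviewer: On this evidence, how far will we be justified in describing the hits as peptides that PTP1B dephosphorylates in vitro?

The strength of this design is that it measures the product along with the starting material. A peptide that detaches from the gold, washes away or crystallizes poorly with the matrix gives a weaker spectrum, but that alone does not lower the phosphorylated fraction. Proteolysis would give fragments at other masses, while oxidation and salt adducts would add mass. None of these should produce a 70% fall in the ratio, which requires the peak 80 Da lighter to become the dominant member of the pair.

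That lighter species could arise without enzyme, through hydrolysis during handling or fragmentation in the spectrometer, or it could be left over from incomplete synthesis. However, phosphotyrosine is stable under mild conditions, and each of these contributions would also appear for the same peptide on the buffer plate. The two forms may ionize with different efficiencies, so the threshold need not equal exactly 70% chemical conversion, but this affects the estimated extent of a reaction without inventing one.

The remaining alternative is that another enzyme removes the phosphate. A bacterial phosphatase could follow PTP1B through all three preparations, so repetition alone does not exclude it. Purity and dose make it remote, though. A trace contaminant in a homogeneous preparation used at 20 nM would be present at subnanomolar levels, and would have to convert most of a peptide within 20 minutes while a large excess of a highly active tyrosine phosphatase left it alone. I would not require another control on that account.

The experiment uses the isolated catalytic domain and tethered peptides, so it does not establish rates in solution or show that the parent proteins are substrates in adipocytes. Peptides that miss the threshold may also simply be slower substrates. The proposed wording claims none of these things.

I am confident that the authors will be justified in describing the hits as peptides dephosphorylated by PTP1B in vitro under the stated conditions. The screen should proceed as designed.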